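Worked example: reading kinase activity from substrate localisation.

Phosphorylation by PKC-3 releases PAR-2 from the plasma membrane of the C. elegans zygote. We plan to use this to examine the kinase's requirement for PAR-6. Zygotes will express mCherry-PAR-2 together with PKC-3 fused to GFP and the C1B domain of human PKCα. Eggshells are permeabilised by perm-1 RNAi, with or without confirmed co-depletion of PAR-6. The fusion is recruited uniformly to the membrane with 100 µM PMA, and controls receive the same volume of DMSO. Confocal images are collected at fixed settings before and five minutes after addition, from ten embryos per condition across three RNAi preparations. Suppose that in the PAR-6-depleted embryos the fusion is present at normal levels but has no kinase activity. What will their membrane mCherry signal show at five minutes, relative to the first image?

Membrane mCherry reports how much PAR-2 is bound, so the question is whether anything besides the fusion's activity could change that within five minutes. Without PAR-6, endogenous PKC-3 also fails to exclude PAR-2, which should therefore start around essentially the whole membrane.

The main alternative is that PMA activates the worm's own phorbol-responsive kinases, such as TPA-1, which DMSO would not control for. To mimic your fusion, they would have to phosphorylate much of the PAR-2 at its membrane-binding sites within minutes. Related kinases have overlapping preferences, so this is conceivable, but their activation alone gives little reason to expect wholesale release. PMA treatment of embryos lacking the fusion would check it.

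Physical displacement by the recruited fusion is less plausible, since C1B binds phorbol ester while PAR-2 binds abundant anionic lipids that the fusion is unlikely to saturate. Bleaching over two images should be small and shared by the DMSO controls.

I would expect membrane mCherry to stay close to its initial level, with a ratio of roughly one, much like the DMSO controls, even as GFP moves to the membrane. Embryos retaining PAR-6 should instead lose membrane PAR-2.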